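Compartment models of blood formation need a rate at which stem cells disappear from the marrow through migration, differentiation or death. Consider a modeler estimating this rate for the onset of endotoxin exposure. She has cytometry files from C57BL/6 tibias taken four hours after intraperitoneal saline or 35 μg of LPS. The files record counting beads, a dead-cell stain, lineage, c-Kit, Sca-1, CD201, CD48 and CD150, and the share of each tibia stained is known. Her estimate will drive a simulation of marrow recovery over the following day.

A fitted rate treats every cell that leaves a gate as a cell that has left the compartment. The gate must therefore rest on markers that remain steady over the interval. CD201 fails this requirement. It drops steeply on stem cells within four hours of LPS, whereas the conventional Sca-1-based count changes little.

The estimate is obtained in six steps.

1. Exclude dead cells, doublets and lineage-positive cells from every file.
2. Retain c-Kit⁺ Sca-1⁺ events and, within them, CD48⁻ CD150⁺ events. Use identical boundaries for both groups and impose no CD201 condition.
3. Obtain the number per tibia, N, by dividing these events by bead events, multiplying by beads added and dividing by the share of marrow stained.
4. Describe CD201 on its own, giving intensity, percentage positive and the sizes of both subsets. A fluorescence-minus-one tube defines positivity. Opposite changes in the subsets with constant N indicate altered phenotype.
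5. Compare the groups' Sca-1 and c-Kit distributions. Where these move and N also changes, compare counts with and without Sca-1 to assess progenitor contamination.
6. Compute the net hourly loss rate from the group means as k = −ln(N_LPS ÷ N_saline) ÷ 4, and obtain an interval by resampling mice. Expect a value near zero.

An analyst worried about inflammatory Sca-1 induction might choose CD201 instead. Requiring it adds −ln(r) ÷ 4 to the rate, where r is the treated-to-control ratio of CD201⁺ fractions. If r were one half, the model would acquire a fictitious loss of about 0.17 per hour. Because CD201⁺ cells recover by about 24 hours, it would then need an equally fictitious burst of replenishment.

The rate describes phenotypic cells, since only transplantation measures function. The supporting evidence is also thin and does not extend to other doses, strains or times. Collect a pilot time course before applying this gate across the simulated day.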